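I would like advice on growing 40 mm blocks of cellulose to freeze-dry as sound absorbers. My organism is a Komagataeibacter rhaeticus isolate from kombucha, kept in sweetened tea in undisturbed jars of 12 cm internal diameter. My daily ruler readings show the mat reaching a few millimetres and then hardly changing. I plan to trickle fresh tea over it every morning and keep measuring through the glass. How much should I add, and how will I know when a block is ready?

A ruler reading alone could tell you that you have a 40 mm block when you really have a heap of separate skins. A floating mat grows heavier until even a millimetre of fresh tea can put it under, and the bacteria then start another at the surface. You need to hold the first mat in place from the day it forms.

1. Buy woven stainless steel mesh with holes about 1 mm wide. Cellulose must grow into the holes to take hold. Holes near 0.2 mm give no attachment, and 2 mm holes hold so tightly that peeling wastes more of the block.
2. Suspend it rigidly from the rim of a fresh jar and level it, leaving comfortably more than 40 mm of headspace.
3. Pour in inoculated tea until the meniscus is at the mesh, and wait for a mat to develop in the weave.
4. Feed about 1 mm a day from above without moving the mesh. Multiply the internal area in square centimetres by 0.1 to get millilitres. Your 113 cm² jars need about 11 mL.
5. Continue your daily readings. Budget provisionally for just under 1 mm a day, or around seven weeks.
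6. If you see liquid between layers, first check that the mat is still attached. Then cut back the tea if it keeps pooling.
7. At the target height, peel, wash and slice the block from top to bottom. It is ready for drying if the layers hold together, even if they show as stripes.

These are approximate values for one K. xylinus strain in Hestrin-Schramm medium near 28 °C, so your isolate in tea may behave differently. Begin with a few jars using somewhat smaller and larger holes and feeds, and score grip, layer separation and residue on the mesh. Include an equally fed jar without mesh to see how much anchoring helps.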